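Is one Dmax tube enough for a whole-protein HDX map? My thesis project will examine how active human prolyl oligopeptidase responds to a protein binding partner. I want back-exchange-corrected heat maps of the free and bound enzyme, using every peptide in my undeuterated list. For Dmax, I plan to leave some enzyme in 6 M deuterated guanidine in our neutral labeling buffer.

Make two, adding an active-site inhibitor to one and only its solvent to the other. Under those conditions, particular peptides with proline and alanine drop out of this enzyme's map, which would leave holes in your corrected figures. The size of the loss and how much inhibition repairs are unknown, so check each tube against your undeuterated list. Don't keep only the inhibited tube, since a covalent inhibitor may cost you the catalytic peptide. Read that peptide's Dmax from the uninhibited tube if it survives, and use the inhibited tube for whatever it brings back.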